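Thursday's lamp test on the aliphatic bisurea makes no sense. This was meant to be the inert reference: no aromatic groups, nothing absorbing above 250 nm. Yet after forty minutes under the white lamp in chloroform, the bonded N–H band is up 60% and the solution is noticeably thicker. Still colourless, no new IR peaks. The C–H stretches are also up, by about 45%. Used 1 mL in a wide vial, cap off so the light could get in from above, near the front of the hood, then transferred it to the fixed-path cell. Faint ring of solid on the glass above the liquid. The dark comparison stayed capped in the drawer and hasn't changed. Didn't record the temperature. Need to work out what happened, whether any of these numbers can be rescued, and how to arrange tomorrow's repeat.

The chloroform evaporated. A 45% rise in C–H implies about 30% volume loss, which fits the ring and thickening.

Normalising N–H to C–H leaves only a 10% increase (1.60/1.45), plausibly from greater association at higher concentration. Keep that as a rough concentration result, but it can't establish a light effect.

Tomorrow, split one stock between two nearly full vials with PTFE-lined caps, one wrapped in foil. Illuminate from the side for forty minutes, with both in the same water bath, and record the temperature. Weigh them dry before and after, aiming for under 1% solvent loss, then measure IR at the same temperature.

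They should match. To check Thursday's remaining 10%, run a dark sample at 1.45 times the original concentration.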